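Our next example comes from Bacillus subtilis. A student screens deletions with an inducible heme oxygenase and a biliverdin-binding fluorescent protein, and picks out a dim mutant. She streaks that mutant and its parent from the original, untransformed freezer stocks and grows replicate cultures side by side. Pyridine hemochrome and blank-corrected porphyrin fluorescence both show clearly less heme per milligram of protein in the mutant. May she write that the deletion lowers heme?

Ask yourselves which cells went into the assay tubes. There is reason to hesitate when those cells carry the oxygenase. It destroys heme, it can be made even without inducer, and a mutant may cope with it differently from its parent. Chemistry then faithfully measures a difference that the construct helped create, and the deletion alone might push heme the opposite way.

But look at where her cultures came from. She used the untransformed stocks. Those bacteria never received the sensor, so it cannot have altered their heme. The screen merely told her which strain to take out of the freezer.

So she analyzes the data in the ordinary way. She divides the mutant's heme per milligram by the parent's and puts a confidence interval on that ratio, using her independent cultures. Her two assays agree, and the blank takes care of protoporphyrin that was already present. She needs no further control for the sensor. Yes, she may write that the deletion lowers cellular heme under these growth conditions.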